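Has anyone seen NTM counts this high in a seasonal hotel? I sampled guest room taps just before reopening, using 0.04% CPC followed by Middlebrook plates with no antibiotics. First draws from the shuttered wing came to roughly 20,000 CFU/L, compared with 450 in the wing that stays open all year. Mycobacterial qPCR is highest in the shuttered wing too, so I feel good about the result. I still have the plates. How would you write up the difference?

Find out what those colonies are first. When idle plumbing is full of bacteria, enough survive CPC to inflate an apparent NTM count tenfold or more, while counts from cleaner taps barely suffer. Your qPCR can't vouch for the plates, as mycobacteria and their rivals can multiply together. Heterotrophic counts are the better alarm, so get those.

Run MALDI-TOF on a random tenth or more of each sample's colonies. Report presumptive CFU/L alongside presumptive CFU/L × (NTM isolates ÷ isolates analyzed). If that plummets despite high qPCR, call the culture compromised, because overgrowth can hide NTM.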